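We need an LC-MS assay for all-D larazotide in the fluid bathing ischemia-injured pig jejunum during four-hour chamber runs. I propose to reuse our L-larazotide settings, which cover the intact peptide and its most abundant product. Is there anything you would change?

Widen the target list. Here the D form also loses glycines, surviving only about twice as long, but its main product lacks one N-terminal glycine instead of the C-terminal one. Your settings could miss it.

Monitor the parent and losses from each end and both, separating the equal-mass single-glycine products by retention or MS/MS. Since labs see different outcomes, compare equal doses of both forms, with and without matched tissue, at 0, 30, 60, 120 and 240 minutes. If trimming accompanies parent loss, set run length by your measured half-life and explore a dose range before adding more.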